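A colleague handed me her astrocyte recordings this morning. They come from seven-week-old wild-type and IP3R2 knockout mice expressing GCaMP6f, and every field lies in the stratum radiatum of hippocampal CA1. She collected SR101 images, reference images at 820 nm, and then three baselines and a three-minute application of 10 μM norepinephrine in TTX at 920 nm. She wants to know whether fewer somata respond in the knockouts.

When would counting responders mislead me? It fails when knockout cells keep a smaller response that still clears the threshold. That can happen in the ventral tegmental area, although the evidence is thin and labs disagree even about wild-type responses there. These fields are in CA1, where norepinephrine readily activates astrocytes and deleting IP3R2 largely silences their somata. Counting suits her question, so I will go ahead.

First, I will outline SR101-positive, GCaMP6f-expressing somata on the 820 nm images. Fluorescence at that wavelength does not depend on calcium, so quiet cells will enter the denominator along with active ones.

Second, I will extract each soma's 920 nm trace and compute ΔF/F0 = (F − F0)/F0, taking F0 as its mean fluorescence before the drug.

Third, I will mark each slice's onset where the whole-field signal rises two standard deviations above its baseline mean. If a slice never gets there, I will use the typical wild-type delay on this perfusion system, so that silent slices stay in the analysis.

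Fourth, I will call a soma a responder if it exceeds its own baseline mean by four standard deviations during the following minute. The same rule will apply to both genotypes.

Fifth, I will look over the scored traces, as I would for any preparation, to confirm that her wild types responded and that movement did not cause the crossings.

Finally, I will divide responders by all selected somata, summarize the fractions for each mouse, and compare genotypes with the mouse as the unit. She will get a plot of those fractions with representative traces. If the knockout fraction is much lower, the ordinary reading stands: these somatic responses largely depend on IP3R2. I will word the conclusion for CA1 cell bodies, since those are what she measured.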